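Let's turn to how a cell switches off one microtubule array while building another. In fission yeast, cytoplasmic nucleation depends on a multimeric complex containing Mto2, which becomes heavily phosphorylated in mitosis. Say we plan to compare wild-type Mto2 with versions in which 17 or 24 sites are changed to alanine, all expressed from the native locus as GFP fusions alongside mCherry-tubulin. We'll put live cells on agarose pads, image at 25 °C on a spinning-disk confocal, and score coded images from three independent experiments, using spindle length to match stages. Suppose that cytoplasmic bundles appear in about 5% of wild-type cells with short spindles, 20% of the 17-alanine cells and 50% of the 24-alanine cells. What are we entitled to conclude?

The natural reading is that phosphorylation of Mto2 helps switch off cytoplasmic nucleation in mitosis. When we remove sites, bundles appear at a stage that normally lacks them, and removing more sites makes the defect more frequent, reaching ten times the wild-type level. Matching spindle lengths tells us that we aren't simply catching mutant cells earlier in mitosis.

We might wonder about the GFP, since a tag on a multimeric protein could help hold its complexes together. But wild-type Mto2 carries the same tag, at the same locus, and clears its bundles in 95% of cells. The tag therefore doesn't prevent shutdown by itself. To mislead us, it would have to create the defect only in the mutants, and increasingly with the number of alanines, while those substitutions did nothing to regulation themselves. We have no reason to expect that. Any modest stabilisation shared by all three strains could shift the percentages, but the difference between them would still come from the sites we changed.

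We can therefore conclude that these sites are needed for efficient shutdown of the cytoplasmic array, with several contributing, as we would expect if multisite phosphorylation inactivates the nucleating complex. Half of the 24-alanine cells still lack bundles, which leaves room for remaining sites or other mitotic controls. Preventing Mto2 phosphorylation at these positions substantially weakens the switch, allowing cytoplasmic microtubules to coexist with the spindle.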